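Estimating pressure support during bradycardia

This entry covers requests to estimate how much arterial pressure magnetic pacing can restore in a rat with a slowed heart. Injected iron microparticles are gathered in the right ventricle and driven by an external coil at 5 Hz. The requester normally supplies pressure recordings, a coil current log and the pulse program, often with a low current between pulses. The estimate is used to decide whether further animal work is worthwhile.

Base the estimate on runs with the field fully off for most of each cycle.

1. Inspect the current log. Holding currents and brief gaps nearly eliminate capture, so such runs understate the achievable support.
2. Repeat those runs using 40 ms on and 160 ms at zero. Release probably lets particles loosen and strike again, although that explanation is unproven.
3. Tolerate some washout, because particles kept pinned rarely pace.
4. Compare pressure during synchronized beats with the preceding baseline. Report the duration too, because support may last only seconds.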